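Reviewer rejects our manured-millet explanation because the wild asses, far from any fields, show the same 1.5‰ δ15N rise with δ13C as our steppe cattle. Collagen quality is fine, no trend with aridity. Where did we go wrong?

You probably treated a correlation that natural vegetation can produce as diagnostic of manuring. The reviewer has a point, because matching slopes in wild asses mean that fields aren't needed to explain it. I'd consider these causes, in order:

- Both species ate wild C4 plants with high δ15N. In dry steppe, C4 herbs can sit a few per mil above neighbouring C3 herbs, so grazing them raises both isotopes. Saltworts, other chenopods and amaranths are good candidates, and local salinity needn't track regional aridity. The offset doesn't hold everywhere, so check regional plant data, or sample C3 and C4 plants growing together, on and off saline soils.
- Pooling sites or periods created the slope. Refit within each, and if it disappears, interpret it as a difference in baselines.
- Both species moved between pastures with different baselines. Sequential enamel carbon, oxygen and strontium could test this.

Start by fitting δ15N against δ13C, species and their interaction, allowing for site and period. The asses' slope times the cattle's δ13C shift estimates the rise from wild forage, so subtract that from your 1.5‰, carrying through the uncertainty. A clearly positive remainder, or cattle sitting above the asses at the same δ13C, would leave room for manuring, although digestive physiology and grazing around pens could also cause an offset. A gap that opens only after millet arrives would be more persuasive.

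The most direct test is δ15N in charred millet from your sites, allowing for charring and comparing with C4 forage values estimated from the asses. Without that, I'd reframe the paper around shared use of C4 forage enriched in nitrogen-15, with millet foddering possible but unproven.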